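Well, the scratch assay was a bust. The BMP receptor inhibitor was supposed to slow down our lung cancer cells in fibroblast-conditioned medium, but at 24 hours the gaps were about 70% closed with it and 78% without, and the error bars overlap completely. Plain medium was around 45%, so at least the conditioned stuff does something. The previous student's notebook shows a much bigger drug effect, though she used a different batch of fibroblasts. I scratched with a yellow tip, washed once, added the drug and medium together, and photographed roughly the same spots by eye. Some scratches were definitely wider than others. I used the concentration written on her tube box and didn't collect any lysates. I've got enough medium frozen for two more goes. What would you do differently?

I'd confirm that the drug blocks signaling before spending either batch of medium on another scratch. Uneven wounds could easily hide a modest effect, but an unverified inhibitor or different fibroblasts would better explain losing a large one.

Use a little medium for a phospho-SMAD1/5 blot. Compare plain medium, conditioned medium and 25 ng/mL BMP4, each with DMSO or inhibitor, pretreating for an hour and lysing an hour after stimulation. Make fresh stock, try a third, one and three times her dose, and check her notebook, since the box may give the stock concentration. For LDN-193189, 100 to 300 nM is typical.

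If the BMP4 response survives, fix the drug or dose. If BMP4 works but conditioned medium gives no increase, your fibroblasts probably supply little active BMP, so try her batch or an earlier passage. If the drug blocks BMP4 but only weakens the medium's signal, the remainder may come from TGF-β, which you can test by adding SB-431542. If the medium induces a signal and the drug removes it, go ahead with the scratch.

For that, use two-well culture inserts for uniform gaps, or guide the tip along a ruler. Wash twice, pretreat for an hour, and keep serum low and matched, around 0.5 to 1%, to limit proliferation. Mark the plate underside so you can photograph the same three fields per well at 0, 8, 16 and 24 hours, since 78% closure is near the ceiling. Measure area covered rather than percent closure, which depends on starting width, and exclude wounds more than about 20% off the median at time zero. Run both media with and without drug in four wells each, plus a spare set for lysates and cell counts. Save the last batch of medium for an exact repeat.

If signaling is blocked and the gaps still close, this medium is probably driving migration through something else, such as HGF or TGF-β. Noggin would give you an independent check. Meanwhile, remeasure your existing photos by area, though shifted fields will limit what they show.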